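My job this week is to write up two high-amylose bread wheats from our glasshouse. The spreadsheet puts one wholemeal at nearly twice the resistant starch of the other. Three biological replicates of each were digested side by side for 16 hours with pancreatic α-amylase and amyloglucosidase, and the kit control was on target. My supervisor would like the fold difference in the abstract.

So far, I only know this ratio for one α-amylase lot. Swapping lots can double one wholemeal's value and move another's much less, so most of my gap could disappear even though the samples ran together. The good control cannot reassure me, since kit controls and purified starch can stay flat through such a shift. How commonly this happens is unknown. I will rerun all six samples, changing nothing but the α-amylase lot, and recalculate the ratio. If it changes, the abstract gets both figures and only the conclusion they share.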